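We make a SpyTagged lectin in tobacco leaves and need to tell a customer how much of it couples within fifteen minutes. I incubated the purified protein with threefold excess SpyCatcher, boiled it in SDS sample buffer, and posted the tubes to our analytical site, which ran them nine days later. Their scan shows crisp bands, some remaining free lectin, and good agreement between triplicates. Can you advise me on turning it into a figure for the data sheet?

Boiled SDS samples can apparently go on forming SpyCatcher conjugate while both partners remain, so your scan gives only an upper bound for fifteen minutes. Triplicates that travelled together would share the error. Repeat the reaction at the analytical site, heat it in SDS buffer at 95 °C for five minutes, and run the gel immediately. Report 1 − U/U0, comparing unshifted lectin (U) with an equally loaded unreacted reference (U0). The effect is poorly characterised and has no reliable correction factor, so check a shipped aliquot against a freshly run one before posting samples again.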